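Water from a stagnant tap can cover an agar plate with colonies, even after a disinfectant treatment meant to spare only mycobacteria. Many are other organisms that survived. Calling them all mycobacteria inflates the count, so each sample needs its own correction, based on identifying colonies.

Total iron can likewise flatter an extraction of magnetic particles from bacteria. Whole cells follow the particles through purification, and their iron is probably why a method that breaks fewer cells can seem to yield more.

In both, the measurement accepts contributions that the experimenter never meant to count.

**Exercise**

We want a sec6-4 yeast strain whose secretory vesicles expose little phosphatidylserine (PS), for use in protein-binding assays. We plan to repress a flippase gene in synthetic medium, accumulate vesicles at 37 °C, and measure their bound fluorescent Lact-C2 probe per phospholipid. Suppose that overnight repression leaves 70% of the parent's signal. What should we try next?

**Solution**

Here too a total stands for one ingredient, so anything else in it will pass for leftover target. Fluorescence is the colony count or iron reading, and PS-independent signal matches the unwanted survivors or whole cells. We might discard a strain that already does the job.

Indeed, vesicles without PS can retain around two-thirds of the parent's fluorescence in synthetic medium, and much less in rich medium. The figure is tentative and the cause unknown. Light cannot be picked and identified like colonies, so we need a separate control.

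Before strengthening repression, grow sec6-4 cho1Δ cells, which cannot make PS, with the same probe and medium. Give every culture 1 mM ethanolamine. For each preparation, calculate (repressed − PS-free)/(parent − PS-free). A background of 67% would leave about 10% of normal exposure. If the two controls separate and the repressed strain matches cho1Δ, report no detectable exposed PS.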